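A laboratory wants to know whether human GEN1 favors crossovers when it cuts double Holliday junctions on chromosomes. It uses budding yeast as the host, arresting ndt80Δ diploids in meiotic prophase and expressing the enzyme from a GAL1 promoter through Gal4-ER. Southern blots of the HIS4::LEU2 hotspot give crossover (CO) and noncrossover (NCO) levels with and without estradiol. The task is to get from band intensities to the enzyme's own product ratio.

Cells arrested by ndt80Δ go on making double-strand breaks, so they always contain young intermediates on their way to becoming NCOs.

Let the uninduced culture gain B NCOs and negligible COs. Suppose an unbiased enzyme cuts J accumulated junctions, plus Y young intermediates that would have contributed to B. The induced culture gains (J + Y)/2 COs and B − Y + (J + Y)/2 NCOs. Subtracting the control gives:

Apparent CO:NCO = (J + Y) / (J − Y).

If Y is half of J, an unbiased enzyme scores three. As Y approaches J, it looks entirely CO-specific. Cleavage of young intermediates is inferred rather than directly shown, and the product bands cannot supply Y. The remedy is to bring both B and Y to zero while preserving J. Removing Sgs1 throughout meiosis fails that requirement, because normal crossover-designated junctions need it to form efficiently. Breakage must instead stop after junctions form.

1. Add REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1, so rapamycin removes an essential break-forming protein from the nucleus.
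2. When Zip1 staining shows 80–85% full synapsis, near seven hours, split into 1 µg/mL rapamycin and vehicle.
3. Wait about an hour for breaks to fade, confirming the interval in a pilot.
4. Sample, split each culture into 4 µM β-estradiol and vehicle, and continue sampling through twelve hours.
5. Measure junctions in psoralen-crosslinked XhoI digests, and products as percentages of lane signal in XhoI/NgoMIV digests.
6. Verify that junctions, COs and NCOs plateau with rapamycin alone, while NCOs rise without it. Otherwise, check depletion and induce later.

In the culture given both drugs, the desired ratio is now:

(final CO − CO at induction) / (final NCO − NCO at induction).

A value near one means unbiased cutting. This detects strong bias at one yeast hotspot and does not establish GEN1's role in human meiosis.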